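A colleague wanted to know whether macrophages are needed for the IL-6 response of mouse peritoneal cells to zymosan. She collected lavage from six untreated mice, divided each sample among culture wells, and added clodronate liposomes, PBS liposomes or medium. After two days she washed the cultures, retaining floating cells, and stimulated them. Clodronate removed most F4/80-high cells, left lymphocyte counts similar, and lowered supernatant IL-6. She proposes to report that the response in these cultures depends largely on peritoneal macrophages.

Her interpretation is reasonable, and the ordinary paired analysis is appropriate. Attribution becomes difficult when clodronate liposomes are injected into a living mouse. They then drain into the circulation and kill Kupffer cells even at low doses, while later replacement disguises the loss. Here the liposomes were added to wells after the cells had been collected. No liver or omentum was exposed, and neither could contribute to the supernatant. There is no reason to add organ sampling, TIM4 measurements of turnover or fate mapping.

She should finish the work as follows.

1. Confirm depletion using absolute numbers of live F4/80-high cells in parallel wells. Include both attached and floating cells, because macrophages stick to plastic and incomplete recovery can resemble killing.
2. Check the viability of the remaining cells. Similar lymphocyte counts are reassuring, and a viability dye will show whether those cells were alive at stimulation.
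3. Use PBS liposomes as the main comparator, since taking up lipid can itself change macrophage behaviour. The wells given medium will reveal any such effect.
4. Read IL-6 against the standard curve, diluting and repeating any samples above its range. Include unstimulated wells to establish the background for each treatment.
5. Average replicate wells within each mouse and condition. The six donors are the independent units.
6. Calculate each donor's ratio of IL-6 after clodronate to IL-6 after PBS liposomes. Take the mean and confidence interval of the log ratios, convert them back to a fold change, and plot all six pairs.

If those routine checks hold, she can report that removing macrophages reduces the IL-6 response of cultured peritoneal cells. Her wording about dependence is suitable, since macrophages could either secrete the cytokine or prompt neighbouring cells to do so.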